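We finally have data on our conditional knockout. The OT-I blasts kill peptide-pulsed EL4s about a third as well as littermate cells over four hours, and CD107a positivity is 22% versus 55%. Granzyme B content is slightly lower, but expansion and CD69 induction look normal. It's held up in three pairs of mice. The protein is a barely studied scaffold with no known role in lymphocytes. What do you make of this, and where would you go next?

This looks like a real degranulation defect, and an interesting one. Normal expansion and CD69 argue against a general activation failure, and the drop in CD107a could explain most of the lost killing, which slightly lower granzyme B is unlikely to do. My best guess is that the scaffold helps organise the synapse or deliver granules to it, although CD69 can hide a modest signalling defect.

I'd go in this order:

1. Locate the block by flow. Titrate SIINFEKL from 1 pM to 1 µM, with PMA/ionomycin alone and with targets, reading CD107a and interferon gamma. A shifted curve for both suggests signalling or adhesion, while a low CD107a plateau with normal cytokine suggests secretion or adhesion. Rescue by the drugs points upstream of fusion. Failed rescue leaves adhesion open, since the extra secretion on targets can still need integrins. This may vary between systems, so check it in drug-treated wild-type cells on targets with 10 µg/mL LFA-1-blocking antibody.
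2. Measure conjugates with dye-labelled EL4s at 5, 15 and 30 minutes. If there are fewer, look at LFA-1 activation, adhesion to ICAM-1 and calcium flux. Stain your EL4s for ICAM-1, since other integrins may matter if it's low.
3. Check that they're equivalent effectors by staining perforin, total LAMP1, TCR, CD44 and CD62L. Several shifted markers would suggest altered differentiation, which the lower granzyme B could be hinting at.
4. Image conjugates at 15 to 30 minutes for actin, gamma-tubulin and granzyme B, scoring at least 50 per mouse blind. This separates failures of actin clearance, centrosome polarisation and granule clustering. If all are normal and adhesion is intact, examine docking and fusion by TIRF.
5. Re-express the protein retrovirally, a day or two after activation. Rescue is your strongest evidence of causality, and a functional tagged version also gives you localisation and a pull-down bait. Start cloning now.

If the littermates are Cre-negative, add a Cre-only control, and confirm protein loss in the blasts, since cells that escape deletion can take over and might account for the remaining killing. CRISPR in already activated wild-type OT-Is would then exclude a developmental effect.

I'd save interaction proteomics and in vivo killing or Listeria-OVA challenge until you know which step fails.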